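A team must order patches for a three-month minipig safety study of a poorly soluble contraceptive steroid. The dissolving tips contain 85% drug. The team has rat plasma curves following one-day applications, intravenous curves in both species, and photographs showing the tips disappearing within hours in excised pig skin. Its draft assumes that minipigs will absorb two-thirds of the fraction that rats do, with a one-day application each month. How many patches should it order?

**1. Which assumption could upset the order most?**

The one-day application could. Drug-rich, poorly soluble tips may need days to hydrate and detach in live minipigs, even though they perform well in thin rat skin or wet excised skin. Attached tips are peeled away with the backing. Exposure could fall more than twentyfold short, making the drug look misleadingly safe.

**2. What should be measured before ordering?**

Run minipigs at 24, 48 and, for example, 72 hours of wear. Inspect the tips, assay patches, dressings and wipes, and follow plasma after removal. Select the earliest tolerated removal that gives vanished tips, a plateau in residue and continuing exposure. Existing evidence is too sparse to assume that 48 hours will do.

**3. How does that become a patch count?**

At the selected wear time, calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve. Patches per application equal the target absorbed dose divided by (F × load per patch). Multiply by animals and applications. Take the dosing interval from the minipig curves, since months of coverage in rats may shrink to days or weeks.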